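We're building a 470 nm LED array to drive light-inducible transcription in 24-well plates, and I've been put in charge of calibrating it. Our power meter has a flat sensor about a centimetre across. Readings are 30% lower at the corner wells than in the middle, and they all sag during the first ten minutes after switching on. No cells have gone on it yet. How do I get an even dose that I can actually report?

Fix the drift first, then flatten the field. The sag is almost certainly the LEDs warming up, so mount them on a heatsink with a fan and use a constant-current driver. For continuous light, warm up until readings plateau before adding cells. For pulses, calibrate at your actual duty cycle.

Corners are dim because they have fewer neighbouring LEDs. If you can control LEDs individually, turn the central ones down. Otherwise, add a diffuser and white side walls, and adjust the plate height, ideally with the array extending beyond the plate. Aim for every well within 10% of the mean, and leave out any that miss.

Measure in the incubator, if your meter tolerates it, with the wavelength set to 470 nm and the dark reading zeroed. Put the sensor at cell height, behind the same plastic the light will cross. A cut-up spare plate makes a good jig. Divide power by active area, which is 0.785 cm² for a 1 cm circle.

Report wavelength, mean irradiance in mW/cm², range across wells, pulse schedule and total dose. For example, 1 mW/cm² for 1,000 seconds of on-time gives 1 J/cm².

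Before adding cells, run the full programme with medium alone and check that it stays within about 0.5 °C of a dark plate.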